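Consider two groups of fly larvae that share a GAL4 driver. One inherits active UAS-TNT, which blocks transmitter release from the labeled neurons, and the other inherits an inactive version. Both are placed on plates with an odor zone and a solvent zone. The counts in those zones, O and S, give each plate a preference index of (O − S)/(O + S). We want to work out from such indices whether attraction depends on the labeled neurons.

The two groups have different UAS parents, so silencing always arrives together with everything else the active strain carries. That strain can apparently lower attraction without a driver. The evidence is limited to one odorant and assay, so we treat its effect as an unknown to measure.

At a given dose, let b be the mean index for inactive TNT alone. Let d be the effect of carrying the driver, a the effect of substituting the active strain, and s the effect of silencing. The expected indices are as follows.

Inactive alone = b
Active alone = b + a
Driver with inactive = b + d
Driver with active = b + d + a + s

The original comparison yields a + s, which can be negative when s is zero. Backcrossing need not remove a, because the insertion and any leak remain. Driverless larvae isolate a, giving this result.

s = (driver with active − driver with inactive) − (active alone − inactive alone)

This assumes that effects add. If the strain has already removed much of the attraction, little remains for silencing to reduce. We therefore need a dose where a is near zero, and wild-type saturation cannot identify one because wild type never carries a. The procedure follows from this.

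1. Cross each TNT line to the driver and to the background strain.

2. Pilot the three controls across doses, and fix in advance the lowest giving robust, similar attraction.

3. Test all four together, on about 20 plates of 50 larvae each.

4. Fit a driver-by-TNT-form ANOVA, whose interaction contrast gives s and its confidence interval. Require post-hoc differences between the silenced group and both driver with inactive and active alone, since a could explain the first difference and d the second.

5. Check an unrelated driver, and confirm without TNT where possible.

Every term can change with concentration, so the conclusion holds only at the tested dose.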